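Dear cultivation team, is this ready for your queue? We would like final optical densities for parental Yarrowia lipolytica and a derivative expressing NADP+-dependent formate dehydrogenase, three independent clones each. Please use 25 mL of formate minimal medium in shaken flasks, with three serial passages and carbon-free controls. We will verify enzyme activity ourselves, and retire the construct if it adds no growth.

Growth on stored reserves is the common objection to formate experiments, and your passages and controls cover it. Our hesitation concerns the retirement rule, which treats no net change as no benefit. Two groups cannot distinguish an ineffective modification from one that helps and hurts equally.

In your cultures the help would be NADPH, and the hurt would be oxidative. Formate impedes respiration, generating reactive oxygen species (ROS), and the new enzyme can increase them enough to cancel its contribution. You might retire a construct that only needs protection. This isn't seen consistently across labs, so it needs testing in your clones.

We suggest twelve formate flasks per passage in place of six. Each clone would get one with 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock, and one with acetone only. We would also stain for ROS, adding glycerol to separate cultures if formate yields too few cells. Please amend your rule to keep the construct if the antioxidant benefits it more than the parent and it outgrows the treated parent.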